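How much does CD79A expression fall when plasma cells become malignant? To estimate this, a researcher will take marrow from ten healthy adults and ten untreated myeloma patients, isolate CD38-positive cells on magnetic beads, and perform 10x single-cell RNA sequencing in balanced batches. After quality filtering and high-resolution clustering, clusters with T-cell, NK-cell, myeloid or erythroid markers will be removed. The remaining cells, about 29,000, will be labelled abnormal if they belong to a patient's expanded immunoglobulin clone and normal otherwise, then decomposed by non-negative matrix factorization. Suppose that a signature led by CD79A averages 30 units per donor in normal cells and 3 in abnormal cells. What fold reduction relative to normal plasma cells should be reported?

Dividing 30 by 3 gives tenfold, but that answers the question only if the cells labelled normal are plasma cells.

CD38 is not specific to plasma cells. In marrow it is also strongly expressed by B-cell precursors and transitional B cells, and it occurs on many T, NK and myeloid cells. The filtering removes the T, NK, myeloid and erythroid clusters, but nothing removes B cells or their precursors. Because these do not belong to the expanded clone, they will all be labelled normal.

This is unlikely to be a minor contamination. Plasma cells make up roughly 1% or less of healthy marrow cells, and CD38-positive immature B cells are often at least as numerous. They also express CD79A strongly, as part of the pre-B-cell and B-cell receptors, whereas its expression declines with plasma cell differentiation. A factor led by CD79A could therefore largely represent B-cell identity. The abnormal group, defined by clonality, will be almost entirely plasma cells, so the error affects one side and inflates the apparent fall.

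For illustration, if half the normal cells were B-lineage contaminants scoring 57 and half were plasma cells scoring 3, the mean would be 30 with no malignant change at all. Scores of 45 and 15 would give the same mean with a real fivefold reduction. The reported averages cannot distinguish these cases.

The researcher should retain cells with a plasma cell profile, such as high XBP1, PRDM1, SDC1 and immunoglobulin transcripts, and exclude precursor and B-cell clusters using markers such as PAX5, VPREB1 and DNTT. The comparison should then be repeated per donor, using CD79A's own normalized counts, since a signature's ratio need not equal that of its leading gene.

No fold reduction relative to normal plasma cells should be reported yet. The tenfold figure compares myeloma with a mixed B-lineage population and probably overstates any true fall.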